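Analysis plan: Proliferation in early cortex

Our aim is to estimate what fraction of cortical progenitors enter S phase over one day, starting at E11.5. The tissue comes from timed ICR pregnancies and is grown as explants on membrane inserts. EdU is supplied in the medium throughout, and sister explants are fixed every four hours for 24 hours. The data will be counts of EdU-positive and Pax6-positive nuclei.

The usual approach is to keep EdU available so that no S phase is missed. Its flaw appears when this requires frequent maternal injections and the pups must be reared, since stillbirth and abandonment can eliminate the cohort. Our explants face neither birth nor nursing, so we will use uninterrupted labeling as planned. At each time point, we will divide EdU/Pax6 double-positive nuclei by all Pax6-positive nuclei and look for a plateau. We will check tissue toxicity by comparing cell death with that in EdU-free explants.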